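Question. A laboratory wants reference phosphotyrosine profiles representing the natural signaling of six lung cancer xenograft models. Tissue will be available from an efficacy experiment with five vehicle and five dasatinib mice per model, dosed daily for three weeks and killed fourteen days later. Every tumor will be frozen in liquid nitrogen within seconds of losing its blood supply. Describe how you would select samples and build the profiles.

Model answer. Ischemia is the familiar threat to phosphotyrosine measurements, but freezing within seconds deals with it.

The harder issue is that half the candidate reference material has a history of sustained treatment. An interval long enough to empty the plasma of a compound may be too short to restore a tissue that has lived with it for weeks. If that applies to the dasatinib arm here, including it would pull down the apparent baseline of the drug's targets and inflate their variance. A model with naturally strong Src signaling might be catalogued as unremarkable.

In breast cancer xenografts, weeks of dasatinib can leave Src family kinases, their substrates and other targets less phosphorylated one to three weeks later. The cause is unknown and the evidence comes from one regimen, so in lung models this is a suspicion to be checked.

I would build the references from the five vehicle tumors per model. After isobaric labeling, I would enrich with phosphotyrosine antibodies and then metal affinity, correcting loading from the immunoprecipitation supernatant. The treated tumors would be analyzed separately, as log2 ratios to their own model's vehicle mean. If the persistence extends to lung tumors, Src family sites, CDCP1, tensin and DDR1 should be jointly reduced. Neither renewed growth nor an ordinary RNA profile would qualify a treated tumor for the reference set, since suppressed phosphorylation may accompany either.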